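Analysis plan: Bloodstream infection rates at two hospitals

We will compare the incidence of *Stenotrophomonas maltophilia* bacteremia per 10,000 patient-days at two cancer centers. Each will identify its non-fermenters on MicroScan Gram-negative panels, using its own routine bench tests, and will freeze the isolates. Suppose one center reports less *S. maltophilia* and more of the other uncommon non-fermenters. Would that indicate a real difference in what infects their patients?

That pattern could also arise from oxidase entries. Oxidase contributes to the biotype code, and one positive entry can transfer an *S. maltophilia* case to another species' count. With sheep blood agar and LabPro 4.43, this occurs in some isolates that are OxiSticks positive but Bactident negative on repeat testing. Other local brands, media and databases will be treated as risks to check.

Before calculating rates, we will retrieve the well results for every oxidase-positive isolate that might be *S. maltophilia* and query both possible biotypes. A changed species will trigger retesting, but will not itself justify reclassification.

Each flagged isolate will be freshly subcultured, and that culture will be tested concurrently with its center's product and a second one. Readings will be masked, controlled, timed according to the inserts and recorded separately.

Concordant negatives will be assigned the oxidase-negative biotype, with high probability defined as at least 85%. Discordant pairs and concordant positives will be identified by MALDI-TOF. We will compare incidence using these final identities.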